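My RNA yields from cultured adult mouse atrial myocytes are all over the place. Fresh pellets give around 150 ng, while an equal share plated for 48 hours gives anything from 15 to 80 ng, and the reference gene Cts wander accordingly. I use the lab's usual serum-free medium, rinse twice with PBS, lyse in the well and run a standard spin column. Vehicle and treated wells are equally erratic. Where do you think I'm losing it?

You're most likely losing cells before lysis, since adult atrial myocytes attach weakly and dying ones rinse away. Photograph the same fields after plating, then before and after rinsing at 48 hours.

If rinsing removes them, skip the PBS, aspirate gently and lyse immediately. Coat with laminin at 10 to 20 µg/mL and allow two hours for attachment.

If they've already rounded or detached, suspect the medium. Try 5 to 10 µM blebbistatin, replacing any BDM, and shorten digestion if survival stays poor.

If cell numbers hold, switch to a micro column, elute in 15 µL and measure by fluorescence, because NanoDrop is unreliable at these concentrations.

Reverse transcribe equal RNA amounts to steady the Cts, pooling wells from the same mouse and treatment if necessary.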